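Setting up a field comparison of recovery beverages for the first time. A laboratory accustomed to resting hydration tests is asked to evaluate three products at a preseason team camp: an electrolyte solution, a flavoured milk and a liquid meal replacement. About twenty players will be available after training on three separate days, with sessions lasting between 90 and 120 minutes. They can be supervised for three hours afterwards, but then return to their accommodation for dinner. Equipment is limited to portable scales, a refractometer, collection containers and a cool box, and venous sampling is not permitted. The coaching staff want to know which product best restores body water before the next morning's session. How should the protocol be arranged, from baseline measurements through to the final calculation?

Use a randomised crossover, with a third of the squad on each product each day, and make next-morning body mass the primary outcome.

1. Establish baseline from three mornings of nude mass after voiding, plus urine specific gravity. Keep each player on one scale on a hard floor, and screen for milk allergy and lactose intolerance.
2. Weigh players before and after training, voided and towel-dried. Record training drinks and toilet losses.
3. Over one hour, supply water equal to 150% of the net mass loss, allowing for each product's water content. If that means excessive meal replacement, use a fixed serving of each product, such as 500 ml, topped up with water.
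4. Collect all urine for three hours. Record gut symptoms, weigh players around bowel movements with the bladder emptied first, and reweigh before release. The milk and meal replacement may be incompletely absorbed after hard training, even without lactose intolerance, so stool losses could offset their urine savings.
5. Provide the same dinner and measured evening fluids each time. Issue overnight urine containers and scales, and have players log extras, stool consistency and weights around bowel movements, since diarrhoea may start after release.
6. Before breakfast, collect the first void and repeat mass and specific gravity.

Calculate retention as water consumed minus urine and stool water, divided by water consumed, at three hours and overnight. Try stool water fractions of 75% and 90%, and call the ranking unresolved if it changes. Compare morning mass change from baseline using a mixed model with product, day and exercise loss as fixed effects and player as random.

Trust a winner when mass and stool-corrected retention agree, since richer drinks add solids and can linger in the gut. If evenings cannot be controlled, report the three-hour result as provisional.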